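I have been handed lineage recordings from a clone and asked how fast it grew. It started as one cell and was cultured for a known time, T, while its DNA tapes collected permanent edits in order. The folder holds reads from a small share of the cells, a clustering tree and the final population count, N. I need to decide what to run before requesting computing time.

An ancestor can carry only the leading edits that all its descendants share. If clustering puts a stranger into a family, that family's ancestor must therefore look almost blank. An editing model confined to that tree would probably date such ancestors very early. That explanation is unproven, but re-dating a frozen UPGMA tree can more than double apparent growth, so I need cells to be free to move.

I will request time for joint inference in SciPhy, about a fortnight per thousand-cell run, with the origin at T, tape-specific rates and unequal insertion probabilities.

My fallback is UPGMA on order-aware distances, with every branch stretched by T/root height, followed by a birth-death-sampling fit on those times. I would first look for early saturation or changing editing rates, and note that the interval excludes tree uncertainty.

Fixing the sampling fraction at sampled cells/N could add its own bias, so I will estimate it and keep the fixed run as a comparison. I will report r = birth − death with its interval, after checking exp(rT) against N and ln(2)/r against known doubling times.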